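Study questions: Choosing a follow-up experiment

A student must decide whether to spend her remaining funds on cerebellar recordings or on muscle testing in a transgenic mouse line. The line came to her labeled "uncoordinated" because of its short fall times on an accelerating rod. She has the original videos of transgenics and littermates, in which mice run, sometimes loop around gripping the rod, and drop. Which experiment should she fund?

1. Why can't the label decide it?

Fall times mix keeping pace with hanging on, so poor clinging can masquerade as incoordination.

2. What should she extract first?

She should time each trial's first full passive loop and its end, count loops, and compare genotypes before and after that loop. Loopless trials count entirely as walking. Discarding the later phase could erase the phenotype.

3. How does that guide spending?

Reduced walking time supports pursuing coordination. Similar walking with fewer loops and earlier drops favors testing grip first, though weight or motivation could also be responsible.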